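A pharmacologist would naturally assume that a dose blocking respiration in human cancer cells will block it in mouse melanoma cells. With the inhibitor BAY 87-2243, the mouse cells can keep respiring, possibly because its binding site differs. A borrowed figure silently assumes that the new subject resembles the old.

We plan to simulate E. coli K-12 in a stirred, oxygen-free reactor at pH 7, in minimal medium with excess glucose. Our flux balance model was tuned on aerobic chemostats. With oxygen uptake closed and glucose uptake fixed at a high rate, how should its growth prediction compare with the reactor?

Here too a fitted value is entering new territory, where it will reproduce the demands of its source. Aerobic cultures correspond to the human cells, and the ATP maintenance charge to the dose. This time the borrowed figure is too large, probably partly because the fit credits respiration with too much ATP. Predicted growth may fall short by a third to a half, with too much carbon excreted.

Unlike a dose, maintenance cannot simply be scaled, because its shape changes too. It totals about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 anaerobically, almost regardless of growth rate. Refit its slope and intercept from anaerobic cultures at several growth rates, allowing a zero slope. Other laboratories report mixed results, so test both versions against acetate, ethanol and formate rates withheld from the fit.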